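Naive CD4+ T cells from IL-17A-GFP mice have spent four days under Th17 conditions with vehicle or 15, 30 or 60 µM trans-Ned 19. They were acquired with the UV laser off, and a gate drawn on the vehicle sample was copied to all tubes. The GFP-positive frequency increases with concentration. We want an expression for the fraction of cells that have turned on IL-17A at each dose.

The gate was drawn on the only cells containing no trans-Ned 19. That matters because this compound can register as GFP even without UV excitation.

Write a cell's signal as S = A + G + D(c), where A is autofluorescence, G is reporter light and D(c) is drug light at concentration c. The vehicle cutoff allows for A alone, whereas treated negatives emit A + D(c). As D grows, the fraction f of negatives exceeding that cutoff grows too, in every replicate.

If a fraction p truly expresses IL-17A and all those cells clear the gate, then observed = p + (1 − p)f. Hence p = (observed − f)/(1 − f).

To measure f, make G zero: culture nonreporter Th17 cells identically at each concentration. These cells also supply the proper cutoff, the 99.5th percentile of A + D(c). Gate each reporter culture on its own concentration's cutoff, and expect approximate agreement with p.

D has been described by just one laboratory and must be measured locally. Any rise remaining afterwards may be real induction, which ELISA can test.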